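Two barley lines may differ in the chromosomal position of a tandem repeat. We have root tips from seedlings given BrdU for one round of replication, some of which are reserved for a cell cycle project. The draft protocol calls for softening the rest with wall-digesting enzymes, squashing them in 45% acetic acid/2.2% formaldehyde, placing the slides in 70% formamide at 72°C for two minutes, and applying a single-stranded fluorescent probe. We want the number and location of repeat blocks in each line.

Most people would start with the standard squash and count the fluorescent sites, and that is the right choice here.

Strong acid is a concern in chromosome orientation FISH, which exposes its target solely by nicking and digesting the BrdU-containing strand. There, even brief fixation in 45% acetic acid can give signal without BrdU, so 13% acetic acid/4% formaldehyde is used instead. Our slides, however, go into hot formamide, which deliberately opens the DNA of both sisters. BrdU plays no part in exposing the target, and we will keep the drafted fixative.

The work will proceed as follows.

1. Soften the root tips with cellulase and pectinase, rinse them, and fix for 4–5 minutes in 45% acetic acid/2.2% formaldehyde.
2. Squash, freeze in liquid nitrogen, lift off the coverslip, dehydrate in ethanol and air-dry.
3. Rehydrate, treat with RNase A at 37°C, postfix in 4% formaldehyde, wash and dehydrate again.
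4. Denature the slides in 70% formamide/2× SSC at 72°C for two minutes. Pass them immediately through cold ethanol and let them dry.
5. Apply the probe and hybridize overnight at 37°C in a humid chamber. Include a slide without probe to assess autofluorescence.
6. Wash at a stringency suited to the probe, counterstain with DAPI, and image both lines with the same settings.
7. In complete, well-separated metaphases, count the repeat blocks and record each block's distance from the centromere as a fraction of arm length.
8. Summarize the pattern for each seedling, then compare the lines using seedlings as the replicates.

Matching spots on the two sisters are expected and will count as one site. We will report a positional difference when it recurs consistently across seedlings.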